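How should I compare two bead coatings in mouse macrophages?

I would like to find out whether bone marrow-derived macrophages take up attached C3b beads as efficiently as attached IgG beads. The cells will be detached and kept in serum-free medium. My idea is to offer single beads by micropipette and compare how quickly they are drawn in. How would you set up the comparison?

Measure the share of bound beads that gets inside, because pull-in speed describes only the engulfments that happen. Human neutrophils without serum draw in both kinds of bead similarly by pipette, yet leave more of their bound C3b beads outside in suspension. Your macrophages may behave differently, so treat that as a risk to check.

Use beads carrying an Atto647-labeled oligonucleotide, with C3b and IgG at matched surface densities. As a starting point, shake ten beads per cell for 25 minutes at 37°C. Stop on ice and divide each sample. Give one half buffer and the other complementary quencher oligonucleotide at 1 µM final. After ten minutes on ice, fix and run flow cytometry. Include free beads to confirm that the quencher turns them dark.

Subtract the cells-only background from both means, then divide the quenched mean by the buffer mean. A lower value means more bound beads stayed outside. Skip percent positive, since a single internal bead keeps a cell positive. Compare the coatings by this ratio within each mouse's cells.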